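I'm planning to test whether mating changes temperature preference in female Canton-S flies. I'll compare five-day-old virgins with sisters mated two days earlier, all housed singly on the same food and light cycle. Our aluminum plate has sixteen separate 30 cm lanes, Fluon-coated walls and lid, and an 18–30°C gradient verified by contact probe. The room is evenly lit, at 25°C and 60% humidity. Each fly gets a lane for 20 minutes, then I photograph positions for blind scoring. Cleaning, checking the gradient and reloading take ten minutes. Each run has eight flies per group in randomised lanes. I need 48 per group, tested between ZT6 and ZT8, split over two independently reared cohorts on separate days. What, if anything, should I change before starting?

Forty-eight flies per group at eight per run means six runs, or three on each day. Each cycle takes thirty minutes, so a day's testing takes ninety and fits between ZT6 and ZT8 with half an hour spare. Both groups appear in every run, so drift across that window should affect them alike.

Next I wonder whether position will reflect temperature. The Fluon should keep flies on the plate, whose surface is what the contact probe measures. Separate lanes prevent clustering, even lighting removes an obvious competing cue, and randomisation stops lane differences from following mating status. Cleaning between runs should limit odour traces.

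The cold end could mislead if it trapped flies or collected water. At 18°C, however, flies still walk well, and air at 25°C and 60% humidity has a dew point near 17°C, so the verified plate should stay dry. Relative humidity will be higher at the cool end, as on any ordinary thermal gradient. That is a limit on interpreting the mechanism, but I see no particular reason here to rebuild the apparatus around it.

Twenty minutes should allow a fly to explore a 30 cm lane and settle. Mated females may move differently, but the range brackets the expected preference of about 25°C, and there is no food to attract them to one spot. A single photograph is a noisy measure of each individual, yet it gives an independent, blindly scored observation, and 48 per group is reasonable for a moderate shift. Age, family, diet and housing are matched, and the second cohort will show whether the direction repeats.

I would start without changing the design. My only precaution would be to keep the mated females' housing vials and confirm that larvae appear, so that failed matings do not dilute the comparison. I am fairly confident this will give a fair test of whether mating shifts preference at that time of day, although a very small shift could escape it.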